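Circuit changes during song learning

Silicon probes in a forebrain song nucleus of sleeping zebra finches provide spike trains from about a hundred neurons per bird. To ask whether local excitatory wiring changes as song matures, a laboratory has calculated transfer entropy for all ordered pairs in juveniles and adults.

Separate the high scorers by correlation sign before comparing ages. Retain pairs only if the target fires more often following a source spike than following source silence. Transfer entropy also favors anticorrelated pairs, which often lack excitatory connections, and excluding them can matter more than background correction.

True synapses may fail this test at an unsuitable lag. Where timing is tight and delays are diverse, begin with a lag sweep in bins near 1 ms, applying the test at each pair's cross-correlation maximum. Verify this untried combination in simulations resembling finch activity.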